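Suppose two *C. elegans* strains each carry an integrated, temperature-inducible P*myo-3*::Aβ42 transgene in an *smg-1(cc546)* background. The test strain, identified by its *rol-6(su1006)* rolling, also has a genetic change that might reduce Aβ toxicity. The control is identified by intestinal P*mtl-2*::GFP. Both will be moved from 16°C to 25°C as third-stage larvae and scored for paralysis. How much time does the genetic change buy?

Start with what produces a paralysis time. Warming induces Aβ from an array, muscle fails, and an observer calls the worm paralyzed. Each array brings its own copy number, insertion site and co-injection marker. As rough bookkeeping:

Observed delay = effect of the genetic change + effect of array expression + effect of the marker.

Simply subtracting median paralysis times assumes that the last two terms vanish. Yet Rollers paralyze later than GFP strains with the same construct. That observation is anecdotal, and which term causes it is unknown, but it lets a useless genetic change look protective. Each term therefore needs attention.

1. Cancel the marker term first by comparing strains that share a marker, together and in repeated assays.
2. Check the expression term by immunoblot 24 hours after upshift. Probe 20 μg per lane with 6E10, and divide whole-lane signal by total protein. Unequal signals leave the comparison confounded, while similar ones are reassuring but cannot exclude slower induction.
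3. Repeat with an independent pair carrying the other marker.

Credit the genetic change if both pairs show a delay at similar Aβ levels.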